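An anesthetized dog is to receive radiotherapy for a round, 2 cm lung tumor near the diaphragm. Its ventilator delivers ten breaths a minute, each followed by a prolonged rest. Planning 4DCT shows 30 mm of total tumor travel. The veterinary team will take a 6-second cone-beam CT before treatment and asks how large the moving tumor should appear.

The answer can be derived in three steps.

Physically, a tumor of diameter d fills V = πd³/6, here 4.2 cc. Moving A = 1.5 cm either side of center, it covers V + πd²A/2, or 13.6 cc. The 4DCT maximum intensity projection should approximate that.

During imaging, one breath is spread across the whole rotation. Many directions record the resting tumor, but only a handful record inspiration, which reconstructs too weakly to outline.

The visible volume therefore need not follow the physical one. For cos⁶-like breathing at this size, they agree up to 10 mm amplitude and then part abruptly. From 15 mm onward, only about 1.2V remains. Predict roughly 5 cc at exhale, with more than half the envelope missing.

Keep the planned envelope even if that small image looks sharp. Align on the spine, contour at −600 HU, and remove streaks in a fixed lung window. This rule is phantom-based and unverified in dogs or against soft tissue such as the diaphragm, so check with a 60-second acquisition.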